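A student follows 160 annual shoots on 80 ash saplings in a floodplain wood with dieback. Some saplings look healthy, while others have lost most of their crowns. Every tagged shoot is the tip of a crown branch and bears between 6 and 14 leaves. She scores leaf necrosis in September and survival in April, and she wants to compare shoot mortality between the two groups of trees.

**When can pooling shoots make sick ash look healthy?**

This can happen when the sample includes very vigorous shoots with over 20 leaves, usually collar sprouts, which may suffer little even on badly damaged trees.

**Does that apply to her sample?**

It does not. All her shoots are branch tips with at most 14 leaves, including those on the worst trees.

**How should she proceed?**

She should analyse the shoots together, comparing crown groups in a binomial model that allows for shoots sharing a tree, and interpret the difference as usual.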